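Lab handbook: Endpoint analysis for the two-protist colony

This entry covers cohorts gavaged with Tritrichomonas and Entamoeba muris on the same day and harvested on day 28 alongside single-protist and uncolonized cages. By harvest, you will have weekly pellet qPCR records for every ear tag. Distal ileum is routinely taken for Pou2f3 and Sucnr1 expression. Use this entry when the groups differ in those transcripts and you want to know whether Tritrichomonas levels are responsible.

1. Save cecal contents from every mouse, because burden there can fall without any change in pellets.
2. Measure Tritrichomonas ribosomal DNA copies in about 150 mg by qPCR. Cecal copies track tuft transcripts, whereas ileal contents amplify unreliably.
3. Regress expression on cecal copies, group and sex. A shared line supports burden as the explanation, while an offset suggests something more.
4. Do this before proposing suppression or metabolic change, even if cecal succinate is high, since succinate can stay elevated in weak responders.
5. Report an association, because this analysis cannot prove cause.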